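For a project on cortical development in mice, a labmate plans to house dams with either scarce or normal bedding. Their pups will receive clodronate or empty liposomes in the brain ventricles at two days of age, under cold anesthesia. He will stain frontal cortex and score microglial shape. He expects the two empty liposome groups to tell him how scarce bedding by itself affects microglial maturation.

He should test that vehicle before relying on it. In two-day-old rats, empty liposomes lower the percentage of unbranched microglia 24 hours after injection, so they alter the very feature he will measure. Whether this extends to mice, his formulation or bedding stress has yet to be established.

I advise comparing saline with empty liposomes at 24 hours, scoring unbranched cells as a percentage of all microglia. Average branching measures miss the change in rats. Most importantly, both bedding conditions should include saline-injected and uninjected pups, in numbers sufficient to test whether the bedding effect depends on treatment.

Why would a liposome with no drug in it do anything? Microglia engulf liposomes, which is how clodronate gets inside them, and they take up empty ones too. That uptake might act as a challenge that combines with stress, but this is conjecture. Any added challenge could also come from the cold anesthesia.

He should add the groups and take his estimate of bedding alone from the uninjected mice.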